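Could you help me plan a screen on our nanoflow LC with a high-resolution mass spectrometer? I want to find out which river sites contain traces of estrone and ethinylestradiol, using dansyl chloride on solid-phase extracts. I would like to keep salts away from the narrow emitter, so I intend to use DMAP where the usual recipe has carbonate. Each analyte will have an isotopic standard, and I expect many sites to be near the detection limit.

A hasty screen could list contaminated sites as nondetects because the base weakened the peaks. For estradiol in LC-MS/MS, DMAP alone gives about a third less signal than carbonate with dansyl chloride, and less than half as much with pyridine-3-sulfonyl chloride. Quinuclidine roughly equals the buffer. Your phenols, matrix and instrument differ, so take this as a reason to check before using the field samples.

Split a spiked river extract into equal portions and dry them. To one set, add 20 µL of 2 mg/mL dansyl chloride and 20 µL of 1 mg/mL quinuclidine, both in acetonitrile. Heat at 60 °C for 15 minutes, evaporate, and reconstitute for your column. Derivatize the other set in carbonate, desalting both sets identically to protect the emitter.

Compare each analyte's absolute area, since your isotope ratios would mask a shared loss. If quinuclidine lags, try more base or a longer incubation, then investigate suppression by post-column infusion. Screen the rivers with quinuclidine once it gives about the buffer's response for both compounds.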